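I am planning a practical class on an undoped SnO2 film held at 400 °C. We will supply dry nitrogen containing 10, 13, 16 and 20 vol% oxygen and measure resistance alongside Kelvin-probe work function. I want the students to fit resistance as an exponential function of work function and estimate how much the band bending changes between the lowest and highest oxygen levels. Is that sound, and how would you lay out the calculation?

Yes, use the exponential fit. Oxygen calibration breaks down on flame-made, undoped γ-WO3, where a dry 0–20 vol% series relates resistance and work function non-monotonically. Your film is SnO2 in an oxygen-rich background, and under those conditions it follows the classical relation.

Have the students proceed as follows.

1. Bring the film to 400 °C in the dry 20% mixture. Once both readings are steady, record them as R₀ and φ₀.

2. Move through 16, 13 and 10% oxygen, keeping the temperature and total flow unchanged. Take a settled pair of readings at each level.

3. Convert the contact potential readings to work function changes, Δφ = φ − φ₀, using your instrument's sign convention. A change of 1 mV corresponds in size to 0.001 eV. Both resistance and work function should fall as oxygen is lowered, because less negative charge is held at the surface and the barrier to conduction shrinks.

4. Plot ln(R/R₀) vertically against Δφ in eV, and fit ln(R/R₀) = Δφ/(mkT). This is your exponential written as a straight line. Remind the class to use natural logarithms.

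5. Calculate m as 1/(slope × kT). At 673 K, kT is 0.058 eV. If a group's slope were 15 per eV, its m would be about 1.15.

6. Obtain the band-bending change from mkT ln(R/R₀). With that illustrative slope, a resistance at 10% oxygen equal to three quarters of R₀ would give ln(0.75)/15, or about −0.019 eV. The barrier would thus be roughly 19 meV lower than at 20%.

In this classical reading, electron affinity and the bulk Fermi position are taken as constant across the dry mixtures, so the work function shift is assigned to band bending. Put that in the handout and run the class as you planned.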